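An activity gel is supposed to tell you how much work a particular enzyme does. But put a green fluorescent tag on the enzyme SOD1, express it in mouse cells, and it runs almost alongside their own SOD1. You measure both and credit one.

Now take guanine-rich DNA on a native gel. Slow bands are usually called assemblies of several strands, yet a single strand with a certain arrangement of loops runs just as slowly. In both cases, different molecules arrive together and receive the expected label.

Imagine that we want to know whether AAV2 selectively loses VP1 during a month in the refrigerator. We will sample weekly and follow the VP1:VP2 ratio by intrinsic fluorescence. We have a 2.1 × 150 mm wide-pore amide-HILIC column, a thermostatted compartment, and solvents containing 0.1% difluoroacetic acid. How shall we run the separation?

Once again, arrival is our only means of identification, so anything arriving together gets pooled. VP1 straying into VP2's window is our host enzyme, or our slow single strand. It would depress the ratio, and even fresh material could look depleted.

The gels cannot tell us which setting to change. You have to know that heating, customary for intact proteins, worsens this separation. At 60 °C, the apparent ratio can fall by about half while you still see three reproducible peaks.

So hold the column near 25 °C for every time point. Load at 85% acetonitrile, then try 64.5% to 58.5% over 21 minutes at 0.1 mL/min. Before starting the storage clock, confirm that VP1 and VP2 separate nearly to baseline.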